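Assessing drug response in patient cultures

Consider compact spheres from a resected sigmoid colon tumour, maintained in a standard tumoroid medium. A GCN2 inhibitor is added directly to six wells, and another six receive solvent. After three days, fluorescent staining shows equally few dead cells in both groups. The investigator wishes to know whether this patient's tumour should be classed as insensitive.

First check the medium for Y-27632, a routine survival additive that can abolish core killing by GCN2 inhibition. If it is present, wash the formed spheres and repeat drug and vehicle, each with and without it. After 72 hours, compare core death with the corresponding vehicle. Killing confined to the washout indicates masking. Compact spheres need no starvation, but apparently require functional TP53. Verify drug activity through blockade of starvation-induced ATF4, leaving glutamine restriction as exploratory. Evidence is limited and differs among laboratories, so let your own comparison decide.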